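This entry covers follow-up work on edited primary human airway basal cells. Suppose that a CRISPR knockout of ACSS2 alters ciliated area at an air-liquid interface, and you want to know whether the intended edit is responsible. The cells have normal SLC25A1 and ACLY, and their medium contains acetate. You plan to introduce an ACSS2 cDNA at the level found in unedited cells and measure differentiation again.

Use the standard add-back. ACSS2 is a poor rescue when it is overexpressed with acetate to compensate for SLC25A1 knockdown in these cells. There it lowers ciliated differentiation further, despite raising total acetyl-CoA in basal cells, and SLC13A5 plus citrate is the appropriate treatment. Here the missing gene is ACSS2 itself. Returning it at its native level restores the very route that was removed.

1. Confirm the loss of ACSS2 protein, and keep control-edited cells from the same donor. Donors vary in how well they differentiate, so each needs its own reference.
2. Use a cDNA that the guide cannot recognize. Otherwise any remaining Cas9 may cut the replacement.
3. Transduce knockout cells with ACSS2 or empty vector, and give the control cells empty vector. Match viral load so that transduction cannot account for a difference.
4. Compare ACSS2 protein with the control by immunoblot, and adjust expression until the two are similar. The question concerns what a normal amount of the enzyme does.
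5. Keep every group in the same acetate-containing medium. The restored enzyme needs its substrate, and changing the medium would introduce a second variable.
6. Seed at equal density and lift all cultures to air on the same schedule, because confluence and timing affect ciliation.
7. Quantify ciliated area and FOXJ1 mRNA at about three weeks. These are the outcomes that the add-back is meant to correct.
8. Compare the add-back with both empty-vector groups. A return toward control values supports ACSS2 loss as the cause. If nothing changes, examine the construct and repeat with an independent guide, since the phenotype could be off-target.

Citrate export is intact, so there is no reason to add a citrate importer. Proceed with native-level ACSS2 in the usual medium.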